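A strong Western blot band just above a membrane protein's predicted mass looks like a sugar-bearing form. It can instead be an aggregate, made by warming the sample in the detergent SDS, while the true monomer runs lower and looks minor.

Restoring copper and zinc to the enzyme SOD1 can also oxidize its cysteines. The preparation may then fail to aggregate, possibly because of that oxidation, and the metals get too much credit. Both procedures change what they were meant to deliver.

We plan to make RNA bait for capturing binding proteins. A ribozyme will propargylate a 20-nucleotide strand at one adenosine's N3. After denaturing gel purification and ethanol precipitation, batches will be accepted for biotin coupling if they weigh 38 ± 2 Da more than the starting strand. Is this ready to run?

The acceptance rule assumes that a reactive product survives preparation, yet handling can replace an intended form with a relative. The chemistry differs, but the roles match.

| Material | Handling | Misreading |
|---|---|---|
| Membrane protein | Warm SDS | Aggregate called glycosylated |
| SOD1 | Adding metals | Protection overstated |
| Alkylated RNA | Gel purification | Usable bait rejected |

**What to know.** N3-propargylated RNA reads +38 Da crude but +28 Da after the gel. The ring probably opens to a formamide (+56), which then deformylates. The resulting aminoimidazole is easy to overlook at 260 nm but remains clickable. Methyl and allyl adducts convert only partly.

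**What to change.** Keep the gel, since the handle survives. Require +38 before it and +28 after it, against an unmodified control. Then click a little of each batch with biotin azide, and accept it if the band shifts.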